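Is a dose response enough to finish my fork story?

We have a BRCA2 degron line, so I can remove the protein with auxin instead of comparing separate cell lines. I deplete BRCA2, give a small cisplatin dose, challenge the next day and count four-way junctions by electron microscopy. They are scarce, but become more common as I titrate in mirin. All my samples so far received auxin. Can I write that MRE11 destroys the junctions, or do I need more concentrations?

Best answer: More concentrations won't decide it. Mirin also suppresses detectable gaps behind forks and may steer repriming forks toward reversal. Your first dose could have raised PRIMPOL repriming, so you might get that curve even if junctions seldom formed.

Your degron offers the most useful comparison. Leave out both auxin and mirin, and count reversed forks after the challenge, with and without the first dose. With BRCA2 protecting the regressed arms, a drop points to reduced formation. Replicate well, since proficient cells adapt less strongly. Run the same pair with auxin, and score internal daughter-arm gaps throughout.

Then measure degradation separately. Label with IdU for 20 minutes and CldU plus cisplatin for 60, and measure IdU on two-color fibers. Depleted cells given only the challenge should show mirin-sensitive shortening.

If your twice-dosed cells show that shortening too, your claim holds. Intact tracts, extra gaps and less reversal without auxin instead support suppressed formation, although fibers miss short resection. Redirection by mirin is unproven, but for now you can only call the junction frequency mirin-sensitive.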